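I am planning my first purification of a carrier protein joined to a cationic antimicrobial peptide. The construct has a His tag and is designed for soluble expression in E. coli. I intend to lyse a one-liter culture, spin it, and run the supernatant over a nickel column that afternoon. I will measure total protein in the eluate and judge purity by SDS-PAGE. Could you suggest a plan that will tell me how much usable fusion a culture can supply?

A same-day run could badly understate your supply, while the protein assay counts contaminants as product. Fusions of this kind can bind nickel poorly even when soluble, so target escapes in the flow-through and wash, and the eluate can be mostly host protein. An overnight treatment with the detergent sarkosyl improves capture, purity and yield, so allow two days to reach the eluate.

1. Lyse the cells in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors.
2. Before any spin, add one volume of 2% sarkosyl to nine volumes of lysate, for a final 0.2%.
3. Mix gently at room temperature for 15–18 hours. Keep to these conditions, since a shorter or colder treatment has not been shown to work.
4. Clarify, load onto ample nickel resin and wash. Save the flow-through and wash for a Western blot.
5. Elute with a gradient to 500 mM imidazole, with 0.2% sarkosyl in the buffer.
6. Dialyze against 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.
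7. Measure protein and purity, then assay activity.

Steps 2 and 3 are the main change. The detergent may uncover a hidden tag, or it may release the fusion from aggregates, membrane fragments or nucleic acids. Neither explanation is proven, but adding it ahead of the spin suits both.

The final assay matters because it is unsettled whether antimicrobial activity survives, and whether dialysis removes all the detergent from a cationic fusion. If sarkosyl irreversibly inactivates your protein, try sodium deoxycholate. If capture stays poor, check for a cleaved tag and for stripped or overloaded resin.

Use the overnight treatment for your first batch, and report the supply as the amount of pure, active fusion left after dialysis.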